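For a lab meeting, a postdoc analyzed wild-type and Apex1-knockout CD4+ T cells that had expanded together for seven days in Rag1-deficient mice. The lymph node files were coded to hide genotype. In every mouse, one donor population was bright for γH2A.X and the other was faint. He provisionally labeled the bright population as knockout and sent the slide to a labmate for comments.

Reverse the provisional labels, because wild type should be brighter. Healthy dividing T cells produce abundant γH2A.X through replication and repair signaling. Without Apex1, abasic sites go uncut, division falters and apoptosis rises, so staining can fall while damage grows. After decoding, divide knockout intensity by wild-type intensity in each mouse, expecting less than one. Assess the damage itself with an aldehyde-reactive probe on sorted cells, and check death with annexin V. Evidence is limited and varies between labs, so confirm the direction against the genotype key before presenting.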